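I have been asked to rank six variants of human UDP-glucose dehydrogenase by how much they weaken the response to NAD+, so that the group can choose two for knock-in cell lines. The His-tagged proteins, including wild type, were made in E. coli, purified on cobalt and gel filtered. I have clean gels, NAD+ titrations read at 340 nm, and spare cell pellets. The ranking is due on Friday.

My ranking depends on Km values I cannot yet trust. This enzyme leaves E. coli holding UDP-4-keto-xylose, an inhibitor that survives gel filtration, causes a lag and can inflate the apparent NAD+ Km tenfold or more. If the variants retain different amounts, I could end up ranking contamination.

I will repurify all seven. After the usual column washes, I will run **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak passes, guessing 20 column volumes. Glycerol stays out because it complexes borate and lowers the pH. Then I will elute and dialyze, checking the washes in case a variant tolerates them poorly.

I need proof for each protein. I will scan an imidazole-free aliquot at about 7 mg/mL, boil it for one minute, cool it, spin it and scan the supernatant. For a 1 cm path, nucleotide per subunit is (supernatant A262/9,820) divided by ((original A280 − supernatant A280)/50,600). Unless that approaches zero, I wash longer. Wild type should also lose its lag. Only then will I repeat the titrations and rank them.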